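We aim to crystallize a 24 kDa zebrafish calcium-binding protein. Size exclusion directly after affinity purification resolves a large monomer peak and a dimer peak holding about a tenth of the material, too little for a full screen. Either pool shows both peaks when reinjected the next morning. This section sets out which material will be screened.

The natural first choice is to screen the monomer or merge the pools. However, only one species may crystallize, and only while fresh. Evidence is sparse, so we will test both.

Because a minor dimer can predominate after several days, we will keep half the preparation at 4 °C and several mg/mL, screening the rest immediately after separation. We will measure the dimer's share of peak area daily for at least three days. Once it plateaus, or earlier if protein deteriorates, we will repeat size exclusion and immediately give each pool identical screens.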